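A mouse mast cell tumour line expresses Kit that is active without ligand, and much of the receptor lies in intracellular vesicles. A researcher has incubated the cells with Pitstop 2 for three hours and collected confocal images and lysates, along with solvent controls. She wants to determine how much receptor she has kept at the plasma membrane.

Surface staining arises from two factors: surface Kit = total mature Kit × fraction at the surface. Blocking clathrin aims to raise the fraction, but apparently diverts Kit into filipin-sensitive uptake and degradation, shrinking the total within three hours. Retention therefore requires closing both routes, using 50 µM Pitstop 2 together with 1 µg/mL filipin. It also requires checking both factors, so image the membrane and confirm that mature Kit, divided by a loading control, matches vehicle. Because laboratories disagree, verify this with vehicle, each drug and the pair.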